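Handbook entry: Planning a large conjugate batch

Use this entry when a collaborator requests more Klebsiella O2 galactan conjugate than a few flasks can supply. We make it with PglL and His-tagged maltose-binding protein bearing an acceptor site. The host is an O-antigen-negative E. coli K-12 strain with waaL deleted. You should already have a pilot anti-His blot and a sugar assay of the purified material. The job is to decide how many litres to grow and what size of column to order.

Settle the host before ordering anything. Simply multiplying up the pilot could commit you to roughly ten times more culture than you need.

1. **List the remaining native O-antigen genes.** K-12 lacks O-antigen because wbbL is disrupted. Deleting waaL leaves the rest of that cluster, which hinders foreign glycosylation in some systems.

2. **Measure conversion in the present host.** On an unsaturated anti-His blot, subtract background and calculate G/(G+U), where G is the whole ladder and U is the unmodified band. Verify the ladder with O2 antiserum and a control lacking PglL. Another strain's figure cannot substitute, because some waaL-only hosts convert well and others poorly. If yours converts well, go to step 6.

3. **Confirm glycan synthesis by immunostaining a ligase-positive host.** This excludes a nonfunctional cluster, although it does not prove efficient transfer.

4. **If conversion is low, delete the five genes from wbbH through wbbL.** Use lambda Red, then excise the marker. Do this before tuning induction, because with PglL and O2 it can take conversion from around a tenth to most of the carrier. Keep wecA and precursor supply genes, which the foreign pathway needs.

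5. **Compare both hosts with identical plasmids and induction.** Start with 1 mM IPTG at an OD600 of 0.6-0.8, followed by 10-12 hours at 30 °C. The comparison matters because evidence covers few systems, the mechanism is unknown, and a pathway that borrows a deleted enzyme could suffer. If conversion remains low, examine glycan supply and expression balance.

6. **Measure purified conjugate sugar per litre.** The fraction alone can rise merely because less carrier is made.

7. **Scale from a pilot in the final host.** Divide the sugar required by the purified yield per litre to get the culture volume. Size the nickel column for total tagged protein, since unmodified carrier also binds.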